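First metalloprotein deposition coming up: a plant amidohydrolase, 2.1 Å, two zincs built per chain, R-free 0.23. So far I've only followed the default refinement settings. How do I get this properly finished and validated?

An R-free of 0.23 is respectable at 2.1 Å, so most of the remaining work is making the metal sites defensible.

1. Finish the protein and waters in Coot, inspecting difference peaks above 4 to 5 sigma. Look for a bridging water or hydroxide, and for a carbamylated lysine (KCX), which bridges the metals in many amidohydrolases.
2. Calculate an anomalous difference map. Peaks support a metal, but proving zinc takes data on both sides of its edge (1.28 Å), ideally with an X-ray fluorescence spectrum. This matters because related enzymes use manganese, nickel or iron, and a recombinant protein can keep its host's metal even if you added only zinc. State your evidence, and call the assignment provisional if the element is unconfirmed.
3. Refine with riding hydrogens, TLS, NCS restraints if applicable, and optimized weights, keeping your original free set. PDB-REDO gives a useful second opinion.
4. Check the metal restraints, aiming for about 2.0 to 2.1 Å from zinc to nitrogen and oxygen and 2.3 Å to sulfur, without forcing angles.
5. Compare each zinc's B-factor with its ligands, and refine occupancy if it is much higher. A value near 0.8 can mean either partial zinc or a lighter metal such as manganese.
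6. Run MolProbity and CheckMyMetal, aiming for about 97 to 98% Ramachandran favoured and a clashscore below 5.
7. Run the wwPDB validation server, then deposit through OneDep with mmCIF coordinates, structure factors including anomalous pairs and free flags, the full construct sequence and processing statistics.

Check the metal links in the annotated files before approving them, and choose hold until publication if needed.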